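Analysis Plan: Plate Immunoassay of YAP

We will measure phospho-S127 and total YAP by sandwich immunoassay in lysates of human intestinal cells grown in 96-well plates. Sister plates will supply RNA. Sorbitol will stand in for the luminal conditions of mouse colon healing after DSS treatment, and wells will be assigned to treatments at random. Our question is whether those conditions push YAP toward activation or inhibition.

The primary contrast will be phospho-S127 over total YAP at 0.1 M sorbitol versus plain medium after 20 minutes, matching the colon's rise of roughly 100 mOsm/kg. We expect an OXSR1-dependent decrease, apparently not requiring NLK, and higher CTGF and CYR61 expression. Conventional doses of 0.2 M upward increase phosphorylation and would model the opposite response. We will therefore neither pool doses nor fit a monotonic curve. As published findings are mixed, we will check for the reversal across 0, 0.05, 0.1, 0.2 and 0.4 M at equal density.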